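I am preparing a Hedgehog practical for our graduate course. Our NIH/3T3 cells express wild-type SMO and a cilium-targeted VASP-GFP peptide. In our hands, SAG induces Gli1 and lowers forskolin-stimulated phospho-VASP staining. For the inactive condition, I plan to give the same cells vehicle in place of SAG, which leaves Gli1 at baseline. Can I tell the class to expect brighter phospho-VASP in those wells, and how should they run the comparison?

Yes, you can. Low Gli1 becomes a poor guide to this stain when a SMO mutation is responsible for it. For example, W622A/R632A/R633A loses transcription while continuing to suppress the reporter. Your cells have wild-type SMO, and Gli1 is low simply because they receive no agonist. The usual expectation applies, and you need no panel of mutant controls.

Have the class treat cells with vehicle or 100 nM SAG for 24 hours, then give both groups forskolin for 15 minutes. Use 100 nM forskolin, or whichever dose you have found gives an intermediate response.

After staining, students should find cilia in summed GFP images and widen each mask by about ten pixels. They should subtract the surrounding ring's mean from the ciliary mean in each channel, then divide phospho-VASP by GFP. Have them compare means from independent cultures, expecting higher values with vehicle.

The assay has not behaved identically in every laboratory, so stain one pair of coverslips with the course reagents beforehand.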